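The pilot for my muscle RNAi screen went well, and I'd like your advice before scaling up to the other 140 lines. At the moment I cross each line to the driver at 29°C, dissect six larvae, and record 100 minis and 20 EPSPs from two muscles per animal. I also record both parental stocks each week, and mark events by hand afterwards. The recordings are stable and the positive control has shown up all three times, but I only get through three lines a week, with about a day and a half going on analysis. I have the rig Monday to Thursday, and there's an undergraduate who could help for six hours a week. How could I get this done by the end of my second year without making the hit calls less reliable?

I'd switch to a two-stage screen and automate the mini detection. At your current pace, 140 lines will take about 47 weeks, whereas a lighter first pass at seven or eight lines a week would take about 20, plus retests.

1. Automate the analysis first. Tune template matching on some of your hand-marked pilot files, and check it on the rest, including the positive control. Then freeze the settings and review only flagged traces and a random tenth.
2. Use three larvae per line for the first pass, keeping two muscles each, 100 minis and 10 to 20 EPSPs. Before committing, repeatedly subsample three animals from your pilot to see how often you'd catch the positive control and an effect half that size. Use four if you miss too many.
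3. Replace the weekly parental stocks with the driver crossed to a neutral hairpin in the library background. Record one or two of these larvae every rig day and the positive control every week or two. A muscle driver alone can shrink minis and raise quantal content, especially when reared warm, so measure your offset against wild type at 29°C once. Save the parental controls for checking hits for leak or insertion effects. Don't require hits to differ from driverless controls too, since losing compensation can return quantal content to the wild-type value.
4. Give the undergraduate the virgin collection, crosses and vial coding, which also blinds you. Stagger crosses so larvae are ready Monday to Thursday, and keep Friday for analysis.
5. Set a generous retest threshold in advance, such as the most extreme 15 to 20% of lines, using animal averages relative to that week's driver controls. Retest from fresh crosses with your full six larvae, and confirm hits with an independent hairpin. This keeps the final calls as strict as they are now. Heat can itself limit homeostatic compensation, so repeat hits with reduced release or failed compensation at 25°C, verifying knockdown because cooling weakens Gal4.

Eight lines plus controls comes to roughly 30 to 32 larvae a week, close to your present load if you use six per parental stock. Allow two weeks for setup, six to eight for retests and a month for slippage, making about eight months before second hairpins and the 25°C repeats.

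If that overshoots your deadline, or the subsampling shows that you need all six larvae, rank the lines by muscle expression and screen the strongest candidates first. Order second hairpins as hits appear, so that shipping doesn't hold you up.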